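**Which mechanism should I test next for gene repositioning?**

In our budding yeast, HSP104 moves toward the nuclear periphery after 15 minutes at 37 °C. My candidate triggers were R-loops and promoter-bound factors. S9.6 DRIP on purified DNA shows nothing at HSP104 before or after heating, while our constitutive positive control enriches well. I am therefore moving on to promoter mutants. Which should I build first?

**Best answer**

Dropping R-loops now could discard the real trigger. DRIP can miss hybrids at acutely induced genes, probably because they fall apart during unfixed extraction. Your control only shows that hybrids at another locus survive.

Before building mutants, do R-ChIP. Express FLAG-tagged RNase H1, heat shock, and fix with 1% formaldehyde for 10 minutes at 37 °C before pelleting. Lyse, sonicate, immunoprecipitate FLAG and run qPCR. Look for HSP104 signal above unheated cells, heated empty-vector cells and an intergenic site. Evidence for this advantage is narrow and occupancy is indirect, so also test whether RNase H1 overexpression weakens repositioning.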